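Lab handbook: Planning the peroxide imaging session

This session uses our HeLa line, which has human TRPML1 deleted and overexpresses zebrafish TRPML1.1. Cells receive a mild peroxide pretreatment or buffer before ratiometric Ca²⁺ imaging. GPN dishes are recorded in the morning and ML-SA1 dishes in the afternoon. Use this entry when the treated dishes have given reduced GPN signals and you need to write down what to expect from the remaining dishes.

1. Check which channel is present. Oxidants sensitize mammalian TRPML1, and its easier opening can enlarge an ML-SA1 response despite a partly drained store. This line carries only the zebrafish version, which responds to agonist but not to oxidants, so the ordinary expectation holds.
2. Predict a reduced afternoon peak. With gating unchanged, a lower driving force slows Ca²⁺ release.
3. Record at the usual agonist dose, subtract baseline and divide by the buffer control. GPN gives only a rough estimate of content, so the size of the drop needs measuring.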